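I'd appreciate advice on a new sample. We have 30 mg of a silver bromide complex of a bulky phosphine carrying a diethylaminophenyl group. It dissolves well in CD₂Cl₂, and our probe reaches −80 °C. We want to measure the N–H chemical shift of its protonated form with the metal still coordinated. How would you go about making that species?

Begin with the fact that every proton arrives with an anion, and your metal is mobile enough to care which. If a complex can unload a poorly soluble salt, it may do so on acidification unless something keeps that salt bound in solution.

Silver bromide is such a salt, so I suspect that the customary strong acid with a weakly coordinating anion would leave you measuring metal-free ligand. The related dimethylamino AgCl complex does give phosphonium salt and AgCl with cold triflic acid. With HCl it retains silver, probably as an ammonium/P–AgCl₂⁻ zwitterion.

I would therefore try the matching halide, HBr, although its success is unproven. Record reference spectra on 10 mg, add one equivalent in a dry ice bath, and transfer cold to the probe at −70 °C. You should see an N–H signal plus a silver-split, proton-decoupled ³¹P signal if it works, whereas a large P–H doublet in the proton spectrum would mean failure. Don't discard a sample for broadness. The chloride needs −60 to −50 °C to reveal its coupling and deteriorates above that, so warm in small steps, watching for irreversible changes, to establish the bromide's own window.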